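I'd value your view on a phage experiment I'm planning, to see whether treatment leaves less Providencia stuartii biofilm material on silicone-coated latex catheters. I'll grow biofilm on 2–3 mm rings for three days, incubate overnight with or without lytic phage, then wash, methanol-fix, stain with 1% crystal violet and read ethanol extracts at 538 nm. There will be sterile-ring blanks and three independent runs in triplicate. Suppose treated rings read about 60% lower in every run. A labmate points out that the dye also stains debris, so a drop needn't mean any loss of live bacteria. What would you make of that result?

Let's follow a cell on the ring. It spends three days building biofilm, then meets phage overnight. It may burst, detach as its surroundings loosen, or survive deep in the matrix. Washing removes loose material, and methanol kills and fixes what remains. By staining time, we are measuring retained cells, matrix and debris, which is the quantity you asked about.

Could debris mislead us? If our cell bursts and its remains stay attached, they still bind dye. That makes the drop smaller, so it cannot explain away a 60% decrease. Your labmate is right that we could lose matrix while keeping live cells, but that would still be less biofilm material.

We should also consider dye taken up by the ring, especially its cut latex edges. That background may be appreciable, but it should be similar in both arms, and the sterile blanks measure it. Left unsubtracted, it would shrink the percentage reduction.

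So we would accept the result: phage treatment leaves about 60% less stainable, wash-resistant biofilm material than no treatment, using blank-corrected readings. We would need viable counts from separate, unfixed rings only if we also wanted to claim killing.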